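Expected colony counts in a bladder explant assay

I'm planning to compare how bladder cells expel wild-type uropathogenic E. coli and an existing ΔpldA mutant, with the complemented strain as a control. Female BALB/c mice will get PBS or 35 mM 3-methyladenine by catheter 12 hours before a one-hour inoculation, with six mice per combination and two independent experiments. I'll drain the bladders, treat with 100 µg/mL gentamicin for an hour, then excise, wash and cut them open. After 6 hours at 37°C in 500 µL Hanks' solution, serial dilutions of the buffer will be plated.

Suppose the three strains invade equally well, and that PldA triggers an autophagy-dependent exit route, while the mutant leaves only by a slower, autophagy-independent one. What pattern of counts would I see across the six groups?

Gentamicin kills bacteria left in the lumen but largely spares those inside urothelial cells. Once it is washed away, colonies from the buffer mainly reflect bacteria that have since left the tissue. 3-Methyladenine inhibits autophagosome formation, so it should suppress only the autophagy-dependent exit.

Released bacteria could multiply somewhat over six hours, but Hanks' solution is a poor growth medium and every group shares it. Unless the strains grow very differently there, this should leave the ranking intact.

With equal invasion, you would expect these relative counts:

| Strain | PBS | 3-Methyladenine |
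|---|---|---|
| Wild type | High | Reduced towards the mutant level |
| ΔpldA | Low, but above zero | Similarly low |
| Complemented | High, near wild type | Reduced towards the mutant level |

Inhibition will probably be incomplete, so the treated wild-type and complemented groups may stay somewhat above the mutant. The telling result is that the drug lowers release only when PldA is present, which you can test as a strain-by-treatment interaction on log CFU per bladder.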